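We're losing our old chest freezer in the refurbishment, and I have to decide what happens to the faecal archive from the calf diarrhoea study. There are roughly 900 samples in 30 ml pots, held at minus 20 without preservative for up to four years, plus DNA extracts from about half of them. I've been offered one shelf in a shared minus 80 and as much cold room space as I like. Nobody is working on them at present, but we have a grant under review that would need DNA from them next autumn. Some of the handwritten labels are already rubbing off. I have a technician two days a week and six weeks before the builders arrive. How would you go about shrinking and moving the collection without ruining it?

I'd move two 1 g aliquots per sample, in 2 ml cryovials, to the minus 80 with the existing DNA. That's about 23 hundred-place boxes, so measure the shelf first. Unpreserved faeces will deteriorate in the cold room, but if space is short, the duplicates can go there in at least three volumes of 95% ethanol, fire rules permitting.

Photograph and inventory the labels this week, before handling erases more, and print cryogenic barcodes. Move the DNA first, then aim for 110 to 120 pots per technician day, leaving week six spare. That's tight, so borrow a helper or drop to single aliquots.

Thaw small batches once at 4°C, mix, and use a fresh spatula each time, treating everything as infectious. Check that a dozen trial extracts amplify before discarding any pots.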